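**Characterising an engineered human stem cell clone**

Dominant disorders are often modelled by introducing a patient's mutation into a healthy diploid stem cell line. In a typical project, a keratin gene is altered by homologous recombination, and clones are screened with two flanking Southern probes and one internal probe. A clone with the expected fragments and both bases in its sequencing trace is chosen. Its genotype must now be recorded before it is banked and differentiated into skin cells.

The record requires a dosage measurement. A tandem duplication reaching beyond the diagnostic restriction sites can preserve normal sequence on the targeted chromosome while giving exactly the same fragment sizes, and Sanger peaks are too rough to expose it. Blot clone and parental DNA together, quantify unsaturated bands, and correct each lane for loading with an unlinked probe. After true replacement, the normal band has half its parental intensity and equals the mutant band. With a retained copy, it stays at full strength and is twice the mutant band. Only the first pattern justifies recording one copy of each.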